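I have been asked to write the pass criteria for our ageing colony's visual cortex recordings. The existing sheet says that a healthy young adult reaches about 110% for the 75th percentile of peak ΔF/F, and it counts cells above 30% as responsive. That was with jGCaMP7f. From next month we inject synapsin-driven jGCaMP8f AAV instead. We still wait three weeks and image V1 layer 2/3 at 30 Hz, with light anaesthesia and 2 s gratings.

My first instinct is to raise the target, because jGCaMP8f responds more strongly to single spikes. But I am scoring grating peaks at 30 Hz, where it gives only about 0.4 times the jGCaMP7f amplitude. Brief peaks slip between frames, and there is probably less build-up over a spike train.

So my provisional centre is 110% × 0.4, or about 44%. Had we chosen jGCaMP8m or jGCaMP8s, I would use about 0.85 or 1.9. Shaving the target to 80% would make healthy mice look impaired, and we would blame age.

I must check that our analysis matches: 0.7 times neuropil subtracted, F0 from the 0.7 s before the stimulus, five trials, and each cell's peak at its preferred grating.

The 30% floor has to go too. I will test for a stimulus-evoked increase by one-way ANOVA at P < 0.01.

The ratio is not firmly established, so I need per-animal scores from healthy young jGCaMP8f mice to set actual limits. If we change the stimulus or frame rate, I will remeasure it.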